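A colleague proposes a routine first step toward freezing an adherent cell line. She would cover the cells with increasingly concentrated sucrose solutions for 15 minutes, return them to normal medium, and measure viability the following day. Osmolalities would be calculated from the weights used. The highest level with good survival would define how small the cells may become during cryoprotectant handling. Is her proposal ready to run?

Add NaCl wells, match both solutes by osmometer, and wash everything identically. In attached bovine pulmonary artery endothelial cells, 15 minutes in sucrose leaves fewer viable cells than NaCl at equal calculated osmolality, although results differ between labs. If her line behaves similarly, a single solute could misrepresent its tolerance of shrinkage. She should compare next-day survival against isotonic controls at her intended limit and one higher level. If the solutes agree, either will serve over that range. Otherwise, she should base the limit on the harsher one and confirm it through the whole cryoprotectant procedure.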